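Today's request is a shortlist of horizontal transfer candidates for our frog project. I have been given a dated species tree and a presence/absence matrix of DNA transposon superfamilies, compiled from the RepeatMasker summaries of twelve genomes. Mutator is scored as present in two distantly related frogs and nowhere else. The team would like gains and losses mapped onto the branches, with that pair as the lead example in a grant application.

Ordinarily I would feed the matrix straight into an ancestral state reconstruction, but that treats library labels as observations. One wrongly named consensus can turn a cell to "present", and the reconstruction will then infer a gain that never happened. Transfer can produce a patchy pattern, but so can misclassification, especially with vertebrate Mutator.

So I will trace both positive cells to their consensuses and translate all six frames. Using independent Mutator, hAT and P references, I will check whether each candidate has the Mutator DDE triad and adjoining conserved blocks. Ambiguous but alignable proteins go into a maximum-likelihood tree. Families without the domain need termini and target site duplications linking them to a validated relative.

The empty cells need attention too. I will search all twelve assemblies by tBLASTn, with a transposase from each known Mutator clade, and vet those hits identically.

Only validated families earn a "present". Cells without one become "none confirmed", which I must not read as proven absence. Then I can map gains. If neither frog has a supported family, that example comes out of the application.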